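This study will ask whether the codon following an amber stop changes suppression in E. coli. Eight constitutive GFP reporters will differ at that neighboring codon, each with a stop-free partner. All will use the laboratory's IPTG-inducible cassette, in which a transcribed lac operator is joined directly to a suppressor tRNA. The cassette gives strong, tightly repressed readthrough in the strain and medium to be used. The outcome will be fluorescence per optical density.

**Construct.** An operator transcribed onto the front of a suppressor can eliminate its activity, as happens with supP under LldR control in E. coli. An uncharacterized design of that kind would receive a hammerhead ribozyme at the junction. Our cassette already suppresses strongly and shuts off well under the study conditions, so it makes enough functional tRNA and will be used unchanged.

**Measurements.** Each reporter will be grown from independent colonies, with and without IPTG, alongside its stop-free partner and a control lacking the suppressor. Readings will be taken in mid-exponential growth.

**Calculation.** We will subtract medium blanks and divide fluorescence by optical density. Each amber reporter's no-suppressor value will then be subtracted. The remainder will be divided by the autofluorescence-corrected signal of its stop-free partner, to account for the neighboring codon's effect on GFP itself.

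**Comparison.** Independent cultures will be the units of replication, and uninduced values will be reported separately. We will rank the eight contexts by mean induced readthrough, with confidence intervals, using the existing cassette throughout.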